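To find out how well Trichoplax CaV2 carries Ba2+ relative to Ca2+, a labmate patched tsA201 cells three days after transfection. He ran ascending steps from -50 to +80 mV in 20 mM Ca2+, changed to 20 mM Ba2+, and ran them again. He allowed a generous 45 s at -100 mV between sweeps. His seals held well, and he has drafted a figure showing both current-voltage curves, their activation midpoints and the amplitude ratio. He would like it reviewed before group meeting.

The comparison needs to be recorded again. Ba2+ current through this channel dwindles with successive pulses, even when cells rest for 60 s at -100 mV, so his long interval gave no protection. An ascending series hides the loss inside a plausible curve: later steps read too low, probably pulling the peak and midpoint negative. Ca2+ currents stay stable, which means his ratio also depends on how many pulses the cell had received in Ba2+.

The essential change is a brief, strong hyperpolarization immediately before every test step. He should build each sweep as follows.

1. Record a short baseline at -100 mV.
2. Step to -200 mV for 50 ms.
3. Go straight to the test voltage, covering -50 to +80 mV across sweeps. Try 200 ms, and lengthen it if the current has not peaked.
4. Return to -100 mV for 30 s. Ordinary recovery from inactivation is slow too, so shorten this only if repeated responses remain constant.

Both ions must get the same waveform. He should start with cells carrying roughly 100 pA in Ca2+, which limits voltage error when the current grows in Ba2+.

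Before collecting curves, he should repeat a +10 mV step with and without the prepulse in each ion and plot amplitude against pulse number. The prepulse should level the Ba2+ series without altering Ca2+ responses. He should watch the leak, since -200 mV can damage a seal.

As a rough guide, he can expect peaks near 0 mV in Ba2+ and +20 mV in Ca2+, midpoints near -10 and +5 mV, and about one and a half times as much current in Ba2+.

The mechanism is unknown, and these settings work without having been shown to be optimal. If decay appears in both ions or continues despite the prepulse, he should look for another cause.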